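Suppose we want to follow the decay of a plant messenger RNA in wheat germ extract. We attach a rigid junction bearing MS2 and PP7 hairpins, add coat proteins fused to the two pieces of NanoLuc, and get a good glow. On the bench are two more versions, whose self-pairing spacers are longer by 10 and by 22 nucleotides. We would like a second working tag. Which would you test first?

Many of you chose the shorter one, since it keeps the pieces closer and ten sounds like one helical turn. But think about where those nucleotides go. Five run up one strand and five run back down the other, making five base pairs. At 33 degrees each, that is 165 degrees, and one hairpin has swung around to the far side. Will floppy protein linkers reach around? Do not count on it. Such a tag can be completely dark.

Now take twenty-two. That makes eleven pairs, or about 360 degrees, so the hairpins face as they did originally. At 0.28 nm per pair, they are about 3 nm farther apart, which should cost only part of the light. We therefore test the longer tag first. Always count pairs, judge the angle, and only then consider distance.

These angles are approximate, and the evidence comes from one family of scaffolds. So fold your tags, and measure a series covering at least twenty added nucleotides at equal RNA amounts. Look for the light to vanish and return.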